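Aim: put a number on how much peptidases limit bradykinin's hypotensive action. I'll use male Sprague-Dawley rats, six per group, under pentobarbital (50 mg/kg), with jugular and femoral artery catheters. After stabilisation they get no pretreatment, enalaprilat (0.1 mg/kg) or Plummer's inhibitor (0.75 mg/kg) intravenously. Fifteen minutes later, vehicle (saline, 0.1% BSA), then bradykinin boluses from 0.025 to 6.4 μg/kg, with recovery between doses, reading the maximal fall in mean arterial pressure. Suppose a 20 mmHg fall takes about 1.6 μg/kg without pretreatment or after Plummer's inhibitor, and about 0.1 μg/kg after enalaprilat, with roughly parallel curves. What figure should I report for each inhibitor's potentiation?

Your readout is the pressure fall produced by bradykinin that survives passage through blood and lungs and reaches arterial B2 receptors. It also depends on vascular tone and reflex compensation, so the first thing I would consider is whether pretreatment moves the baseline. Enalaprilat can lower pressure under pentobarbital, which raises renin, but in normal rats I would expect a modest drop, roughly 5 to 15 mmHg. That changes a 20 mmHg response from, say, 17% to 19% of resting pressure, far too little to mimic four doublings of dose. A lower baseline would also tend to shrink the absolute fall. If there were no potentiation, you would see overlapping or slightly flattened curves, rather than a large parallel shift to the left. Reporting baselines and checking percentage falls will cover this.

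The other question is whether Plummer's inhibitor could have an effect that you miss. It blocks carboxypeptidase N and related enzymes that convert bradykinin to des-Arg⁹-bradykinin. That product acts on B1 receptors, which are scarce in healthy rats, so its loss should not mask potentiation. Inadequate inhibition would also give an unchanged curve, but no shift is what you would expect even with good inhibition, because pulmonary ACE removes most of an intravenous bolus before the slower carboxypeptidase route matters. You would need a plasma activity measurement only to claim that the enzyme was fully blocked.

I would report about 16-fold potentiation for enalaprilat (1.6/0.1) and about 1-fold, meaning no detectable potentiation, for Plummer's inhibitor (1.6/1.6). Describe these as ratios of the intravenous doses giving a 20 mmHg fall, with confidence intervals from the log-dose fits. The roughly parallel curves justify a single figure for each, and the result supports ACE as the main limit, of the two tested, on injected bradykinin's hypotensive action.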